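To count the vesicles released by a nerve impulse, physiologists divide its response by the average spontaneous blip. I read that at overexcitable fly synapses those blips probably contain several vesicles, so the answer comes out low.

Counting the variables that neurons encode also goes wrong. The best-scoring grouping of responses tends to give too few, probably partly because similar groups fuse. The mechanisms differ, but both methods enter several things as one.

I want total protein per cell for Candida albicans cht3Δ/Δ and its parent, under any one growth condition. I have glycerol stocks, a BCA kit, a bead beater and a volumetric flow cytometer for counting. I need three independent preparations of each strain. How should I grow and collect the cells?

My cytometer event is the blip or the fused group, since it may hide several units. This chitinase mutant can leave daughters attached. The assay would measure protein from all of them while the cytometer counted one, making my mutant falsely protein-rich.

What I couldn't have deduced is that the medium matters. Chains form in YPD broth at 30°C and 37°C, but aren't evident on Winge agar at 30°C. I'll streak both strains on that agar for 24 hours, restreak for 14 hours, then wash the harvested cells and resuspend in PBS, with no broth step. As the evidence is only qualitative, I'll compare cells per particle in a few hundred particles of each before counting.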